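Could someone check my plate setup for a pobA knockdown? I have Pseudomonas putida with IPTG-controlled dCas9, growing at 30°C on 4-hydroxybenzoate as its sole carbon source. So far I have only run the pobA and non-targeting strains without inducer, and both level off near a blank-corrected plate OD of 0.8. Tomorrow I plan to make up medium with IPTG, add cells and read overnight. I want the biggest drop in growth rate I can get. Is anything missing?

Leave the IPTG out of the medium and add it once the cells have entered exponential growth on 4-hydroxybenzoate. When the target is needed to use the only carbon source, this can give a minimum growth rate nearly twofold lower than induction at inoculation.

Nobody has established why the head start can backfire. One possibility is that repression during lag favors the cells with the weakest knockdown, whose descendants then fill the well.

For tomorrow, grow an IPTG-free preculture to exponential phase, wash it, and resuspend it in assay medium at OD600 0.1. Load 180 µL per well and take readings every 15 minutes. When the log plot first becomes a rising straight line, add 20 µL of 2.5 mM IPTG, giving 0.25 mM. Uninduced wells get 20 µL of water. Go by the live curve, because lag shifts between runs.

Don't wait too long, though. The enzyme already present has to dilute or decay, so log2(plateau OD / induction OD) should exceed three. With your plateau, that means inducing below a corrected plate reading of 0.1. A very stable enzyme could need over six doublings.

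Let the run last 24 hours or more, and don't worry if nothing happens for a couple of hours after the addition. Then take sliding-window slopes of ln(blank-corrected OD) versus time. Report the lowest post-induction slope alongside the slope before induction and that of the induced non-targeting strain at a similar OD. Otherwise, running out of substrate can pass for repression. Endpoint OD or a whole-curve fit could miss the effect.

Keep your original schedule in a few wells, since the evidence for waiting comes from a single guide with a leaky promoter and pobA may differ. Also add glucose to some induced wells, where recovery argues against general toxicity. Should both schedules fail, raise dCas9 expression next.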